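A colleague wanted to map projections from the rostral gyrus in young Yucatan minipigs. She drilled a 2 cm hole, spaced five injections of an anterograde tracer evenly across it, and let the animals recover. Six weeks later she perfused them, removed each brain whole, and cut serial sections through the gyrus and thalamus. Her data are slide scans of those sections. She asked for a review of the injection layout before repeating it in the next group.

The brains were out of the skull before anyone looked for the label, and that settles the question of layout.

Placement needs special care when a growing pig will be imaged through its original opening weeks or months later. The skull remodels during the wait, and lateral sites over the rostral gyrus can end up beneath the rim. In that kind of experiment, one injects in the medial half and searches under the lateral bone for anything missing.

Her pigs were young and their skulls kept growing, but overlying bone only blocks the view from above. The tracer stays in the tissue, and serial sections reveal a lateral deposit as readily as a medial one. Crowding the injections medially would merely sample less of the gyrus.

She should keep the even spacing and continue to avoid the sagittal sinus and large veins. She can locate each injection core in the sections, confirm that it lies in gray matter, and trace its axons as usual. A faint deposit calls for routine checks of delivery and staining.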